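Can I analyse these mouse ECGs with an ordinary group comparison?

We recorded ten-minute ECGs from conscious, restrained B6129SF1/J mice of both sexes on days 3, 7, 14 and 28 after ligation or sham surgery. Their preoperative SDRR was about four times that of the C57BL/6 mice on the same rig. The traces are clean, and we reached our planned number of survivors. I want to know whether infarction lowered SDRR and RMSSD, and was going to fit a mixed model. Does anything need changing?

No, go ahead with your model.

This design runs into trouble when the animals have hardly any variability before surgery. That is typical of restrained C57BL/6 mice, in which even a large infarct can leave both measures flat. Yours are C57BL/6 × 129 F1 hybrids, and their preoperative values show ample room for a decrease. Experience differs between labs, which makes a baseline check on your own equipment worthwhile, and you already have one.

Remove artefacts and ectopic beats by the same rules in both groups. For each readout, fit surgery, day and their interaction, with sex as a covariate and mouse as a random effect. Inspect the residuals and log-transform if needed. Report the infarct-versus-sham differences with confidence intervals, adjust for multiple comparisons if you test each day, and list deaths by group.

Then read the result as you normally would. Lower values in the ligated mice support reduced variability after infarction. If the groups are similar, use the intervals to say how large a reduction you can exclude.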